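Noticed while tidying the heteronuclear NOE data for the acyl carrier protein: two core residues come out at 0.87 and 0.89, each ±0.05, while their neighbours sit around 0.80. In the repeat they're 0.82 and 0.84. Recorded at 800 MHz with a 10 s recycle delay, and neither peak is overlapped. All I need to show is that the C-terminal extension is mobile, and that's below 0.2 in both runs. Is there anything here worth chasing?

No, there is nothing worth chasing. Rigid residues can reach about 0.85 at 800 MHz, and differences of 0.05 between runs are within your errors. The extension is below 0.2 twice against a core near 0.8, which clearly shows that it is mobile on the picosecond to nanosecond timescale. Plot the mean of the two runs against residue number with error bars, keep both residues in, and write it up.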